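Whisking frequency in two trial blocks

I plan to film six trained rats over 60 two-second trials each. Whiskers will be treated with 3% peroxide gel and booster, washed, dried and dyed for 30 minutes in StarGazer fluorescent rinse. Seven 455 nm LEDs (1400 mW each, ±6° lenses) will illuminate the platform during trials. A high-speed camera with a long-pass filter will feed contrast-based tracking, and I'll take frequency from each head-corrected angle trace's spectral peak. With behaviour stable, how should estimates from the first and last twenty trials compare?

Your LEDs total nearly 10 W, so dye fading deserves a quick calculation. Spread over roughly 100 cm², that gives about 0.1 W/cm², but sixty two-second trials add up to only two minutes of exposure per rat. For a typical fluorescent dye, that means roughly a few thousand excitations per molecule, whereas bleaching usually takes a hundred thousand or more. I would expect slight fading, or moderate fading if the beams overlap tightly.

More importantly, you take frequency from the whisker's angle over time. Dimming adds position noise without moving the spectral peak, until contrast is so poor that the tracker drops frames or swaps whiskers. Against a dark, filtered background, even losing half the brightness would be unlikely to do that. Comparing contrast and lost frames between early and late videos will confirm it without extra recording.

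With behaviour stable, the first and last twenty trials should give essentially the same frequency, probably around 6–12 Hz for ordinary exploratory whisking. Each two-second trace has a spectral resolution of about 0.5 Hz, so expect some trial-to-trial scatter, but no systematic shift between blocks.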